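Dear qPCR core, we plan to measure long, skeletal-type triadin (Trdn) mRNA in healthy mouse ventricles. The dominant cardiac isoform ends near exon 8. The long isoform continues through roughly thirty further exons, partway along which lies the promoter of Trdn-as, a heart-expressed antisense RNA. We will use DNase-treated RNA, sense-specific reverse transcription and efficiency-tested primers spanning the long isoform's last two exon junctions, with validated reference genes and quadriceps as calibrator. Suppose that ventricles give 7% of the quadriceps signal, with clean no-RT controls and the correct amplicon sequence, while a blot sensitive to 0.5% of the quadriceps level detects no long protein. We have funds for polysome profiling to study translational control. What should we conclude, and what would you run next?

Seven percent of the RNA with less than half a percent of the protein does look like translational repression, but let's work out what your amplicon has counted.

Could it be genomic DNA? The DNase treatment, junction primers and clean no-RT controls dispose of that. Could it be Trdn-as itself? Strand-specific reverse transcription can leak through self-priming, but the antisense RNA runs from its promoter back towards the start of Trdn, away from your amplicon. It also would not carry the sense splice junctions you sequenced. Normalisation error seems unlikely to explain a gap of at least fourteenfold, given your validation. So I believe you have real, spliced sense RNA containing the last exons.

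Does that RNA begin where the long isoform begins, though? You have a promoter active in heart partway along the gene, and mammalian promoters commonly fire in both directions. Sense transcription from the Trdn-as promoter region would run through the remaining Trdn exons and could use their normal splice sites and polyadenylation signal. The resulting short RNA would pass every control you describe while being unable to encode long triadin. Quadriceps would not reveal the problem, since there the same amplicon should mostly report the full message.

I don't know that this promoter produces such a transcript, but it is a credible risk that explains both observations without translational control. Polysome profiling with these primers would not settle it. A truncated, noncoding RNA could sit in the light fractions and look exactly like the repressed message you expected.

For now, conclude only that ventricles contain sense RNA with the terminal Trdn exons and no detectable long protein. I would next run cap-dependent 5′ RACE from those exons and sequence the products, with quadriceps alongside to show that the method can reach the normal first exon. If ventricular starts cluster near the antisense promoter, you have a separate transcript. Spend the polysome money only if a substantial share proves to be full length.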